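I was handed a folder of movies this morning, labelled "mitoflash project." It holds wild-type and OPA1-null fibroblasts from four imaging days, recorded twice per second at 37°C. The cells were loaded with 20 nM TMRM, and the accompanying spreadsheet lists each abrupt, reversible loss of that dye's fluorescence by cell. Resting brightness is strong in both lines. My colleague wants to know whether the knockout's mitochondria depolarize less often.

The folder name and the genotype make me pause. Counting goes wrong when pH flashes stand in for depolarizations, because losing OPA1 can nearly abolish the pH response while the voltage drops carry on. With SypHer counts, I would need concurrent TMRM to find the drops and work out what fraction flashed.

These events, however, were scored from TMRM. A drop enters the spreadsheet whether or not the matrix turns alkaline, and drops are exactly what my colleague asked about. An ordinary rate comparison will do, with no further imaging.

I will confirm that the threshold came from baseline noise and that each synchronously dimming region was entered once. Then I will divide each cell's count by its recording time in minutes, keep eventless cells as zeros, and compare genotypes with imaging day as the replicate.

Labs have had mixed results with these events, and there is no universal threshold, so I will replay a few movies from each line to check the calls and the focus. I will label the result "depolarizations per cell per minute."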